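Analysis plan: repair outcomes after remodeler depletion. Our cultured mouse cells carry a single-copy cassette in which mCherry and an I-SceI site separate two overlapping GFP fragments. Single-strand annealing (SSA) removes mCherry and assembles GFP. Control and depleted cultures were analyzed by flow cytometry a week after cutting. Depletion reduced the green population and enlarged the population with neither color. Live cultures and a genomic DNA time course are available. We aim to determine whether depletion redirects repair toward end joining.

We will sort single colorless cells from each condition and sequence the cassette junction in at least 20 resulting clones before assigning that gate to a pathway. Parental and green clones will serve as controls. Fluorescence requires expression as well as repair, so a GFP gene that was assembled late or silenced could fall in the same gate as an end-joining deletion.

Complete GFP without the intervening DNA will count as SSA. End joining will require its own sequenced junction, and failed reactions will remain unresolved. With f as the fraction of tested colorless clones carrying the SSA product, SSA frequency will be (green cells + f × colorless cells) / all cells, corrected for uncut background. We will give a binomial interval for f.

To detect delay, we will quantify assembled GFP by qPCR, normalize to each condition's late value, and interpret it alongside qPCR across the cut site. Survival, timing and junction type will be reported separately.

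Evidence for this misclassification is limited and comes from yeast. If our sequences match the gates, the original counts will stand.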